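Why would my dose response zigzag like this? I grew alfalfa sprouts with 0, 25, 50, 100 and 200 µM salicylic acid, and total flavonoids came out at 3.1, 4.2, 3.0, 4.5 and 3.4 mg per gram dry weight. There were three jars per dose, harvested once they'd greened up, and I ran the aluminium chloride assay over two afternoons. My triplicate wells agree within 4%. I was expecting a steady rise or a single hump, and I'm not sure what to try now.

My best bet is a batch effect, especially if you ran 25 and 100 µM on one afternoon and the rest on the other. Your values fall into two groups, about 3.2 and 4.35, and tight triplicates only show that you pipetted each extract consistently.

I'd consider these causes, in order:

1. The two afternoons differed. A new standard stock, different development time or extract storage could shift a whole set. Compare the standard curve slopes and blanks, and in future put every dose and a pooled reference extract on each plate.

2. The jars differed in light or harvest age. Light strongly affects flavonoids, and harvesting by greenness lets age vary too. Check whether the high jars shared a shelf or harvest day. Next time, randomise positions, rotate daily and harvest at a fixed time.

3. Ordinary jar variation is making a pattern. Plot all fifteen jars and run the statistics on one value per jar. If the doses overlap widely, there may be no zigzag to explain, and you need more jars.

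4. Drying or extraction differed between batches, or the doses were mixed up. Swapping 50 and 100 would give a single hump, so check the labels and dilution records, but don't reassign anything without evidence.

The quickest test is to label that plot by assay day, then rerun all fifteen extracts in random order on one plate with fresh standards. Include a blank for each extract without aluminium chloride, because pigments from green sprouts absorb at around 415 nm too.

If the zigzag disappears, it was the assay and you can use the new values. If it stays, re-extract any remaining dried material in one batch. If it survives that as well, regrow with five or six jars per dose and fresh salicylic acid solutions matched for pH and solvent. I'd only believe two peaks if they returned in that independent run.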